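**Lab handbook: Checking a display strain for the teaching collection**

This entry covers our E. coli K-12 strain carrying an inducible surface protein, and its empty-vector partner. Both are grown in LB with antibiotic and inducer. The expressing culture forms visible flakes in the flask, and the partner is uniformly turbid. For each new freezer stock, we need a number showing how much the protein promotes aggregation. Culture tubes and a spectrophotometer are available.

A single hurried reading could mistake a thinner culture for one that has settled, so follow each tube relative to its own starting density.

Settling can also mislead when neither strain clumps. Some proteins hold cells together only after close packing, and a negative result then calls for pelleting the cells and timing the intact pellet's dispersal on a roller. Here, the flakes show that cells already meet and stick in suspension. An ordinary settling assay answers the question.

1. Grow and induce both strains side by side to late exponential phase, because growth stage can affect the cell surface.
2. Adjust both to about OD600 0.5 in growth medium, since collision frequency depends on density. Flakes make readings noisy, so vortex a separate aliquot to estimate the dilution.
3. Put 5 mL of each into identical tubes, so that cells have the same distance to fall.
4. Mix the tubes equally and immediately read a sample from just below the surface. This provides each tube's baseline.
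5. Stand the tubes upright at room temperature, away from shakers, because vibration disturbs the sediment.
6. Withdraw 100 µL from the same depth at 30, 60, 120 and 240 minutes. Small samples barely change the liquid height. If the cuvette needs more volume, dilute every sample, including the baseline, by the same factor.
7. Calculate percent settled as 100 × (1 − ODₜ/OD₀), which corrects for small starting differences.
8. Examine some sediment under the microscope to confirm that it consists of clustered cells.
9. Perform three independent experiments and compare the strains at a time chosen beforehand. Count each experiment once, because repeated samples from a tube are not independent.

If the expressing strain clears faster, record that the protein promotes aggregation of suspended cells under these conditions. No further assay is needed for that statement.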